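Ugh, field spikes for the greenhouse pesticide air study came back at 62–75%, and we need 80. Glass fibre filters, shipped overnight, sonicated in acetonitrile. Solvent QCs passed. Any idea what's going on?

My first bet is incomplete extraction, followed by loss from the filter during sampling or shipping. Solvent QCs test neither.

To separate them, prepare triplicate filters that are spiked, dried and extracted promptly, stored as if shipped, or aspirated for the full sampling time. Also spike a blank filter extract.

- If the promptly extracted filters are low, try two 15-minute extractions in a cool bath and combine them, or test acetone or ethyl acetate. Finding pesticide in a second extraction of your existing filters would quickly confirm this.
- If only the aspirated filters are low, suspect evaporation or degradation. Add a sorbent behind the filter, or use OVS tubes with XAD-2, which are preferable for semivolatile pesticides anyway.
- If the stored filters are low, cap them immediately, protect them from light and ship on dry ice. Rinse the container into the extract too.
- If the spiked extract is low, suspect matrix suppression, and use matrix-matched standards or labelled internal standards.

If everything passes, check the field spiking solution and syringe, then repeat in the greenhouse, where heat and humidity can increase losses.

Keep any evaporation step gentle and stop short of dryness. For samples already collected, ask whether your protocol allows correction for consistent field recovery, and report both corrected and uncorrected values.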